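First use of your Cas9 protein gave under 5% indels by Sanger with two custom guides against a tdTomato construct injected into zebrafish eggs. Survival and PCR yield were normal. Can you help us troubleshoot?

If you lysed whole embryos, the likeliest cause is that unedited construct is masking the editing, since cytoplasmic DNA probably escapes cutting and repair. First, inject a validated tyr guide with our Cas9. Pigment loss at two days confirms the protein and delivery.

1. If that works, inject 5 to 10 pg of construct, then Cas9 and guide separately at about twice your dose for genomic targets. At 24 hours, homogenize 20 dechorionated embryos on ice, pellet the nuclei through 1 M sucrose and extract their DNA. If editing stays low, use amplicon sequencing, as Sanger is unreliable below 5%.
2. Check both guides and primers against your actual sequence. tdTomato is a tandem repeat, so cutting both halves can delete one copy yet read as unedited. Use flanking primers and look for a band about 700 bp shorter.
3. If tyr fails, assemble about 5 µM Cas9 with slight guide excess in 300 mM KCl for five minutes at 37°C, and inject 1 nL at the one-cell stage.

If neither guide cuts the construct in vitro, send us the gel, guide sequences and lot number.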